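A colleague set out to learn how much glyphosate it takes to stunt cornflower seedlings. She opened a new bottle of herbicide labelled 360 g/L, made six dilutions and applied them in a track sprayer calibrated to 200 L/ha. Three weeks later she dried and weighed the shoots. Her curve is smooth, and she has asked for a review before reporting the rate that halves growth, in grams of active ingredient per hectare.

A commercial pesticide can hold roughly a quarter less active ingredient than its label states, or over a third more. All six dilutions would inherit the same proportional error, leaving the curve smooth but misplaced. Her sprayer calibration cannot detect this. Evidence for that range is limited and may include analytical error, so she needs to test her own bottle.

She should submit three representative portions for validated chromatography against a certified standard, checking recovery and agreement between portions. If the content proved to be 10% low, her true rates would be 10% lower too, and the seedlings more sensitive than she thought.

The assay cannot show what happened during mixing, however. For a confirming run, she should prepare dilutions from the measured content and analyse a sample of each stirred solution taken at loading. She should also promptly weigh sprayed discs before, during and after the series, counting 1 µL/cm² as 100 L/ha. Measured concentration (g/L) times measured deposit (L/ha) gives the rates in g/ha against which to fit shoot weight.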